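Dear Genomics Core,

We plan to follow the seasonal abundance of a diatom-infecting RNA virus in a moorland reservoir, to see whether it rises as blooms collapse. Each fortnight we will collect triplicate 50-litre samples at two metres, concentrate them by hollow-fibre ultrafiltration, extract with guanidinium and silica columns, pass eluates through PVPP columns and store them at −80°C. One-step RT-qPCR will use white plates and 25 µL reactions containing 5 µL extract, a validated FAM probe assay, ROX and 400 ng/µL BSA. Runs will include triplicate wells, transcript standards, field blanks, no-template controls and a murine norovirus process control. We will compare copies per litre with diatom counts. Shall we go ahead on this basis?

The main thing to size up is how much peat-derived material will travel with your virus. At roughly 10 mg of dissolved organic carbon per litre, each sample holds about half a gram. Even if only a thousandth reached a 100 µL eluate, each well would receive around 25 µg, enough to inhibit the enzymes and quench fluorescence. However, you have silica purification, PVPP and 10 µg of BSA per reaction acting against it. Do we know that these are enough? Serious quenching should show in the raw ROX readings, but enzyme inhibition would not, and norovirus reports only on its own assay. If your target is more sensitive, a pulse of brown water could hide a real rise while the control looks tolerable. Each unnoticed delay of a little over three cycles means roughly a tenfold underestimate.

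My arithmetic cannot settle what remains active in the well. That part comes from a small amount of experimental data: after both columns, BSA may gain almost nothing for RNA viruses in water concentrates, while T4 gene 32 protein, which binds single-stranded nucleic acids, can gain several cycles. Results are mixed across laboratories, so treat it as a starting point to test.

Before starting the series, please supplement the master mix for samples and standards with 25 ng/µL gene 32 protein, keeping the BSA. Check it by spiking your own transcript into the peatiest extracts and clean water, with and without the protein, allowing for any native target. Continue that spike check for every sample, diluting and retesting those more than about two cycles late.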